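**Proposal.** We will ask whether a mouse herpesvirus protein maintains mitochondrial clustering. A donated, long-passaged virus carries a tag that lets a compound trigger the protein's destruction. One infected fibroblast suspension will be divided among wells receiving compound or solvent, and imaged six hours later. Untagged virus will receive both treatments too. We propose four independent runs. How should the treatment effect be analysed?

**Review.** Readers will ask about side effects of the compound, which the untagged control addresses.

An inherited, much-passaged stock also raises the possibility of unrecorded mutations masquerading as the intended effect. A herpesvirus mutant and its repaired partner can be correct at the target yet differ by a dozen or more protein-altering changes, so such comparisons need whole-genome sequences of both working stocks.

That confusion requires different virus populations on the two sides of the comparison. Your treated and solvent wells come from one infected suspension. Whatever variants it holds are present in both, and cannot alone explain a difference between them.

Go ahead without additional sequencing. For each run, average replicate wells, calculate compound minus solvent for each virus, and subtract the untagged difference from the tagged one, then report the mean of the four corrected differences with its confidence interval.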